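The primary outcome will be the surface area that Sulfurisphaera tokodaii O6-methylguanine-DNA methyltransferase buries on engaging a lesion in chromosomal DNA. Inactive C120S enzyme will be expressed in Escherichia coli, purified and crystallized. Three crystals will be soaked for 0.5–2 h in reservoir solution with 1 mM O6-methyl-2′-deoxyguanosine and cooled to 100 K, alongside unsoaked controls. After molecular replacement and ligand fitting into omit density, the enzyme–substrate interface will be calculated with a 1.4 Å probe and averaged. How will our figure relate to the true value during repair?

I first wonder whether the free nucleoside would sit differently from a lesion in DNA. This enzyme family flips the damaged base out of the helix into a snug pocket, where protein contacts set its orientation. The base should therefore sit much the same way, even if the sugar is freer. A small shift would change the area by perhaps tens of square ångströms. Incomplete soaking seems similarly minor: diffusion should take minutes, and partial occupancy weakens the density without shrinking the area calculated from a correctly fitted ligand.

Next I compare how much surface is available to bury. A nucleoside of about 280 daltons has roughly 450 Å² of accessible surface. Even if it is mostly engulfed, I get only around 250–350 Å² of interface, defined as half the total area lost by both partners. During repair, the enzyme also places its helix-turn-helix motif in the minor groove, inserts an arginine into the gap left by the base, and contacts the backbone across roughly six to eight base pairs. I would roughly estimate 500–900 Å² for that footprint on the same convention. The soaked ligand has no phosphates, neighbouring nucleotides or opposite strand, so hundreds of square ångströms of contact are simply absent. Three crystals could agree closely and all miss the same area.

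I therefore expect your figure to substantially underestimate the area buried during repair, by roughly two- to threefold, even with a perfectly placed base. I would report it as the nucleoside–pocket interface. For your stated outcome, I would co-crystallize C120S with a duplex of about 12–16 base pairs containing a central O6-methylguanine, since a duplex is unlikely to soak into the existing lattice, and calculate the protein's loss of accessible area there. Modelling your enzyme onto a homologous DNA complex would provide an interim estimate.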